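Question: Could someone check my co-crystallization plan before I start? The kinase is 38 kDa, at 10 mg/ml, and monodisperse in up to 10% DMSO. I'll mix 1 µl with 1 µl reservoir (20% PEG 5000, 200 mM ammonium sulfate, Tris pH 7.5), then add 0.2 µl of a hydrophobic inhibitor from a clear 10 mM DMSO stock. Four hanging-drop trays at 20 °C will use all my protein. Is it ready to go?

Best answer: Most people would ask whether the kinase can stand the DMSO, but you end up at about 9%, within its tolerance.

I'd look at the elevenfold dilution from the compound's side. A clear stock shows only that something dissolves in the neat solvent. Dilute that solvent with water and its dissolving power can fall far faster than the solute's concentration does.

You are asking a greasy molecule to stay dissolved at 0.9 mM in what is mostly salty water. If it can't, you could get four trays of sludge, decide that the complex doesn't crystallize, and have no protein left to learn otherwise.

An inhibitor that dissolves perfectly in DMSO can precipitate enough in a PEG/salt drop to stop crystals growing, and changing the stock solvent can rescue them. Make a second 10 mM stock from dry compound in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. The surfactant probably holds the compound in micelles after dilution, though evidence for the recipe is thin.

Before committing the four trays, set a few drops with each stock, at 0.2 µl per 2 µl drop, including controls without protein and without inhibitor. Precipitate without protein points to the compound, while precipitate without inhibitor suggests that the kinase dislikes the vehicle or reservoir. Keep DMSO if it gives ligand-bound crystals, and pursue the new vehicle if DMSO gives heavy precipitate.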